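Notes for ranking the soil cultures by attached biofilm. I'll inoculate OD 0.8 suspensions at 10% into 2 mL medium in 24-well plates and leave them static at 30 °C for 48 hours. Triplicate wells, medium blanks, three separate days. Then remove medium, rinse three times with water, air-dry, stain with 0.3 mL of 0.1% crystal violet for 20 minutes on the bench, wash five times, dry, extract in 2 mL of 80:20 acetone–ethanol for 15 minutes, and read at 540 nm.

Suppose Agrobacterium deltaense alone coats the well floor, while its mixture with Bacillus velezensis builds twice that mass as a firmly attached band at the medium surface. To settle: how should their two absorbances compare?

I need to work out where each biofilm sits relative to the liquids. A well in a 24-well plate has a floor of roughly 1.9 square centimetres, so 2 mL of culture stands about 10 mm deep, and the mixture's band forms at that height. The 0.3 mL of crystal violet stands only about 1.6 mm deep. Even allowing a couple of millimetres for the meniscus and some evaporation from the culture, the stain stops well short of the band on a stationary plate. It covers the floor film completely.

The 2 mL of extraction solvent does reach about the height of the band, but it can only recover dye that was bound. Brief contact with diluted stain during washing might tint the band, though hardly as much as twenty minutes at full strength.

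I also wonder about dye retained per unit mass, since Bacillus cells and matrix need not stain like Agrobacterium. The mixture would have to bind half as much per unit mass to cancel a twofold lead. Some difference is likely and limits how literally I can read the ratio, but it is secondary when most of one biofilm never meets the stain.

So I expect Agrobacterium alone to give the higher absorbance, with the mixture near the blank apart from whatever grows on the floor and lower wall. The ranking would be reversed despite the mixture having twice the mass. I would stain with about 2.5 mL so the band is submerged, make sure the rinses reach it, and extract with an equally generous, fixed volume in every well. For that I would use 30% acetic acid or ethanol, since 80% acetone attacks polystyrene, and dilute the extracts into the reader's linear range. The mixture should then read higher, though not necessarily by exactly twofold.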